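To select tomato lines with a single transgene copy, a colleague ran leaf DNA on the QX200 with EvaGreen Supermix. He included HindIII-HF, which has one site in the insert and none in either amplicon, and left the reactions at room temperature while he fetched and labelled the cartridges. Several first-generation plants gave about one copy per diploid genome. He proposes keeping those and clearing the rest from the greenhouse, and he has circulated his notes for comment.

He should keep all the plants until he knows that the DNA was cut. His restriction map is suitable, but HindIII-HF may do very little in EvaGreen Supermix on the bench. Transgenes often integrate in tandem, and an unbroken array occupies one droplet, so a plant with several copies could pass his screen.

The check takes four gel lanes. Two hold 22 µL reactions made with 1× supermix, 5.5 U of enzyme and about 140 ng of leaf DNA, one kept at room temperature for 15 minutes and the other at 37 °C. The remaining lanes hold untreated DNA and DNA digested in the enzyme's own buffer. A usable condition turns the high band into a smear like the digested control. Warming will probably achieve this, although experience with the effect is narrow. If neither condition works, he should change enzymes or digest separately and dilute into the mix.

He should then rerun the candidates, checking that warming adds no positives to blanks. Because a smear can conceal some linked copies, a predigested aliquot should give the same copy number before he discards anything.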